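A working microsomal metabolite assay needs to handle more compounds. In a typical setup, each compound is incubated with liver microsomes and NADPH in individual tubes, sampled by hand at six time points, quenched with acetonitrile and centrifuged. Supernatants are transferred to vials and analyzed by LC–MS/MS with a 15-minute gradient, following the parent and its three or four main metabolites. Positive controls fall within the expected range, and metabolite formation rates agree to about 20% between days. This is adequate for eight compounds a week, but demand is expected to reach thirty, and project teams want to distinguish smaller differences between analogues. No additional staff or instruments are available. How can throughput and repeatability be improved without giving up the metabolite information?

I would move to 96-well plates and shorten the LC method. Thirty compounds at six time points take 45 instrument hours before replicates or controls, while a five-minute cycle takes 15.

- Run duplicates at 37 °C, keeping your validated concentrations (typically 1 µM compound, 0.5 mg/mL microsomes and 1 mM NADPH). Start and sample with a multichannel pipette to tighten timing.
- Quench into three volumes of cold acetonitrile containing internal standard. Spin, dilute the supernatants with water and inject from a sealed plate.
- Try a three-minute gradient on a 50 × 2.1 mm C18 column at 0.5 mL/min. Use old samples to check that isomeric metabolites still separate, keeping the long method for those that don't.
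- Use single-use aliquots of one microsome lot, and fit formation rates only over the linear range.
- Put analogues on the same plate with a shared reference compound, so comparisons largely escape the variation between days. Repeat close calls on three days.

If instrument time is still limiting, drop to four time points, mostly early ones, or pool two or three compounds after quenching, provided sensitivity allows and their parent and metabolite masses don't overlap. Avoid incubating compounds together, because they can inhibit each other's metabolism.

Before switching, rerun eight previous compounds on three days to confirm the rankings and establish the smallest difference you can reliably report.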